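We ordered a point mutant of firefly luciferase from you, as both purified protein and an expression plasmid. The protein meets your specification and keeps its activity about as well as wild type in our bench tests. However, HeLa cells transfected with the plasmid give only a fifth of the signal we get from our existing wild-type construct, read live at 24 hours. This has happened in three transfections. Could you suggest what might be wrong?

My best bet is that the mutant folds poorly or is degraded faster in cells at 37°C. Firefly luciferase is only marginally stable there, and bench tests can miss this because they use already folded protein, usually in dilute buffer without the crowding that favours aggregation in cells. The other main possibility is that the plasmids differ in promoter, codon usage or preparation quality.

Compare their sequences, then transfect both with a Renilla control and grow at 37°C and 30°C. Measure live and lysate activity, and blot for luciferase, including the pellet to catch aggregates. Preferential rescue at 30°C suggests instability, in which case use wild type or a thermostabilised background. If protein stays low, put the mutation into your existing construct to exclude the vector.

If lysate activity is normal, suspect weaker substrate binding, since luciferin is limiting inside cells, and try titrating it up to 2 mM.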